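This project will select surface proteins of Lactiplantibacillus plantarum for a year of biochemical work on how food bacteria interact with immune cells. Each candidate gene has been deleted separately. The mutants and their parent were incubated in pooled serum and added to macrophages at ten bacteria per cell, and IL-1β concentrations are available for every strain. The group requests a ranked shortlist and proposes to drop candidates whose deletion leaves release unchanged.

Ranking will wait until intracellular doses are known. Increased ingestion of a mutant could eliminate a real contributor from the shortlist, while reduced ingestion could promote an irrelevant protein.

All strains will be retested with and without opsonization, with inocula plated and growth compared. Brief centrifugation and 30 minutes of contact will precede an hour in antibiotics shown to kill every strain. Washed macrophages will be lysed and plated for colony-forming units (CFU). Percent uptake will be 100 × intracellular CFU / inoculum CFU, checked by staining that distinguishes internal from external bacteria. Parallel wells kept in antibiotics will supply later paired IL-1β and survival measurements.

Candidates will be ranked by their mutant's deficit at matched intracellular loads, obtained by titrating inocula. Opsonization conditions will be analyzed separately, since opsonization can itself suppress release. Cytokine per CFU will not be used, because release may be nonlinear or triggered extracellularly.

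Candidates matching the parent in uptake, survival and release will receive low priority, although redundancy remains possible. Those without uptake data will be classed as unresolved and retained.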